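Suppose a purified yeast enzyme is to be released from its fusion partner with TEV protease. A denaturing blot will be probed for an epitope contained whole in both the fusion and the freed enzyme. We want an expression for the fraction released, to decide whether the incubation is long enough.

First run dilutions of one partial digest for both Coomassie staining and blotting. Stain roughly tracks mass, so relative moles are n = stain intensity/sequence mass. Blot signal is S = rn, where r is signal per mole. Therefore:

S(freed)/S(fusion) = [r(freed)/r(fusion)] × n(freed)/n(fusion).

The bracket can be far from one for junctophilin-2 forms sharing an epitope, and conceivably here too. Whether binding or membrane retention sets it, comparing the two ratios measures it. If they agree, use S(freed)/[S(freed) + S(fusion)]. Otherwise, try another antibody, and judge this incubation from the stain.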